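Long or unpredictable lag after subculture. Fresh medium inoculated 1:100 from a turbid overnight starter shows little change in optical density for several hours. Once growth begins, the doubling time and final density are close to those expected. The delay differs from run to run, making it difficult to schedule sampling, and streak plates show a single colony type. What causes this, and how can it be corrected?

The likeliest cause is a starter that has spent a variable time in stationary phase. Starved or acid-stressed cells need time to recover, and dead cells still contribute to turbidity, so equally cloudy starters can deliver very different numbers of cells ready to divide. The normal doubling time and yield suggest that the medium is adequate.

The most reliable correction is to inoculate from an exponentially growing culture. Prepare a series of tenfold dilutions of the starter in the evening, incubate them all, and next morning choose one still in mid-exponential phase, typically at an OD600 of 0.3 to 0.6. Alternatively, pass the overnight through an intermediate culture for three or four doublings. Start each experiment at a fixed OD, such as 0.02 to 0.05, and standardise the starter's incubation time and the age of the colony used.

Transfer shock is the next possibility. Cold medium or a change of carbon source can add considerable delay, so prewarm the medium and use the same formulation for both cultures. For anaerobes, it should also be prereduced. Some organisms start poorly at low density because vigorous aeration strips out carbon dioxide, and these benefit from a larger inoculum or gentler initial shaking.

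Part of the lag may only be apparent. A 1:100 dilution can put the culture near the photometer's detection limit, where early doublings are easily missed. Plot blank-corrected OD on a logarithmic scale before estimating the delay.

To distinguish these causes, inoculate warm medium from overnight and exponential starters at the same OD, and take viable counts at the outset and hourly. A low initial count indicates death in the starter, a normal but static count indicates true lag, and a steadily rising count indicates undetected growth. If both cultures lag, examine the transfer conditions.

Where timing remains variable, use single-use glycerol stocks frozen from one exponential culture, and schedule sampling by OD rather than elapsed time.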